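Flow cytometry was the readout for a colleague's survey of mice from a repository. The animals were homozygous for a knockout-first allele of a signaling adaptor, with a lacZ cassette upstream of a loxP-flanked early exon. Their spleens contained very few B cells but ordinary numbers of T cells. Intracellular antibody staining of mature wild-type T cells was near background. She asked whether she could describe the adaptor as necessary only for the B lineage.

Counts like these arise when each lineage responds to whatever protein an allele leaves behind. An unrecombined knockout-first allele is a gene trap: it diverts splicing but retains the exons. Transcripts that bypass the cassette might sustain T cells even as B cells collapse, so her conclusion is premature.

She should cross carrier males to Sox2-Cre females to remove the floxed exon, confirm the deletion, breed out Cre and intercross. After verifying protein loss by western blot with a validated antibody, she should run the same panel on deletion, trap and wild-type mice of matching age and background, analyzing heterozygotes separately. A T cell deficit in the deletion would reveal a shared requirement. Normal counts would support her reading for T cell numbers. Leakage is only a possibility until she assays correctly spliced RNA and full-length protein in the original line.

The staining also needs independent support, since it could miss scarce protein or expression confined to precursors. She should examine successive thymic stages with a tagged allele or single-cell sequencing.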